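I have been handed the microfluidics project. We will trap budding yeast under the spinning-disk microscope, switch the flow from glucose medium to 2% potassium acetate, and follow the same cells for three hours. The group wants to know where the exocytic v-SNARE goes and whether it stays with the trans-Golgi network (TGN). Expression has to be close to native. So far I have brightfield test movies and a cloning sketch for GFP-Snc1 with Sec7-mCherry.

I need to change the reporter to Snc2 before anyone starts cloning. The bright buds I associate with Snc1 come largely from overexpression. At low levels it is already faint, and acetate leaves it diffuse in nearly every cell, even with tandem GFP. Snc2 stays bright on a few enlarged puncta, for reasons nobody knows. With the sketched strain, I could wrongly decide that almost no compartments carry the v-SNARE.

Sec7 worries me too. Starvation lowers Golgi PI4P and releases clathrin and PI4P sensors, so I cannot trust another peripheral protein without validating it. Here is my order of work.

1. I will put one GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter, which only approximates native expression. I will make a matching Snc1 strain.
2. I will mark the TGN with the integral membrane protein Drs2, carrying three C-terminal mCherry copies. Snc2 keeps GFP because its mCherry fusion is dim. N-terminally tagged Tlg2 is my fallback.
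3. Before switching the flow, I will look for mostly internal Snc2, labeled necks on large buds, and about five TGN puncta per cell.
4. I will image soon after the switch and again near the end, expecting Drs2 to gather into one to three larger foci.
5. I will count cells with foci in each channel, and only then calculate Pearson correlations. Both proteins overlap with Tlg2, but I must confirm that they overlap with each other.
6. In each imaging window I will take whole-cell stacks about every ten seconds, since markers come and go.

The evidence comes from one background and one medium, so I will run the Snc1 strain in a neighboring chamber. If it goes diffuse, I will not take that to mean it is inactive.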